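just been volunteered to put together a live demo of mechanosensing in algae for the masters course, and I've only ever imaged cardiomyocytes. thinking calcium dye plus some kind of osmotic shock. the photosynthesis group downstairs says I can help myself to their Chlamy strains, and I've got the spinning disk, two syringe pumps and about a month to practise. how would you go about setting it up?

Hypo-osmotic shock is a good choice, but I'd use a walled reporter strain. The AM dyes that work in cardiomyocytes load poorly into Chlamydomonas and tend to end up in vacuoles.

1. Ask downstairs today about calcium reporter lines, or request the YC3.6 line from Matteo Ballottari's group in Verona. It needs roughly 445 nm excitation and CFP/YFP detection. Check the background, since wall-deficient strains such as cw15 may not spike on dilution. The reason is unclear, so test any such line early, and if it stays flat, try 120 mM NaCl as the shock instead. If a reporter isn't feasible and you can borrow a gene gun, shoot 10 kDa Oregon Green BAPTA and Texas Red dextrans into walled cells a few hours before imaging.

2. Start practising with a walled wild type, grown in TAP to 1 to 3 million cells per ml. Settle cells for ten minutes in a flow channel coated with 0.01% poly-L-lysine, then rinse away swimmers.

3. Fill one pump with medium and the other with water containing matching calcium, about 0.35 mM, since the response needs external calcium. Join the lines close to the chamber and start at 0.5 ml per minute. Use fluorescein to check that exchange is complete within a few seconds, as twofold dilution is unlikely to be enough.

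4. Image at 40x or 60x and three to five frames per second, with bandpass filters to exclude chlorophyll fluorescence. Keep the laser low, since these cells sense blue light. Record a minute under flow, then switch for two minutes and look for brief spikes in some of the cells. Dye signals are hard to see by eye, so plot the green/red ratio live and count rises above about 3%.

5. Show a medium-to-medium switch as the control, and use a fresh channel for each shock. If responses are weak, adapt cells to medium plus 100 mM sucrose for an hour for a bigger drop.

If you have no calcium signal by week three, show the contractile vacuoles in transmitted light. They empty roughly every 10 to 20 seconds in dilute medium and slow or stop in 200 mM sucrose. That demonstrates osmoregulation, so pair it with a published calcium recording to cover mechanosensing. Either way, keep your best rehearsal movie ready on the day.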